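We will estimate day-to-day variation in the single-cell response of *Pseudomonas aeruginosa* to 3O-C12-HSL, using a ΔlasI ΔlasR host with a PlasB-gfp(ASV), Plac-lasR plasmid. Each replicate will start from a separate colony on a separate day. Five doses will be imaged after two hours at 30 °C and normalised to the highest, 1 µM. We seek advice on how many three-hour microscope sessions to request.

Pseudoreplication, the standard objection, is dealt with by the independent cultures. My concern is that replication is being budgeted for an assay whose working range is assumed. Properties of a reporter often shift with its host and conditions, and repetition reproduces the resulting bias faithfully. Here the receptor supply, the endpoint and the reference dose are all unverified. You could spend the allocation measuring variation in background, or in responses that have barely started.

Specifically, Plac-lasR can furnish no detectable LasR activity in this organism, probably because lac is poorly active. GFP(ASV) can persist with a half-life of around six hours, and 1 µM need not be saturating. Laboratories differ on these points, so request pilot time first.

Use ΔlasI with its chromosomal lasR, keeping the double mutant only if it responds in a side-by-side, six-hour test of 1 µM against solvent. Next, cover 1 nM to at least 10 µM in log steps, confirm that the curve levels off, and place the final doses densely around its midpoint. Book sessions allowing at least six hours of imaging, and calculate their number from the between-day variance at the endpoint that the pilot supports.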